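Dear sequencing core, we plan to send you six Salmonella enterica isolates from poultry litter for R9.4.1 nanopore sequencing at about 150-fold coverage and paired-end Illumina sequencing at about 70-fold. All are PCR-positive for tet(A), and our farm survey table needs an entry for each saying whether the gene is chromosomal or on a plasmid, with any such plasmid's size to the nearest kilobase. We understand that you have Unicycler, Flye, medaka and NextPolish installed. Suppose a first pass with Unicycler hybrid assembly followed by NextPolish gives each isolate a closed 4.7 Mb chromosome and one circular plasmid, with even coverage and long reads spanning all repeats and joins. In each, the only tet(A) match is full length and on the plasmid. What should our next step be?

The table needs two things from each isolate, the location of tet(A) and a plasmid length to the nearest kilobase, so I am asking whether any remaining error could be large enough to change either.

R9.4.1 reads tend to miscount homopolymers, but 70-fold Illumina coverage should correct most of that. Even a pessimistic residue of one small indel per ten kilobases would move a 100 kb plasmid by about ten bases, a hundredth of the reporting unit. Medaka would therefore add nothing useful, and running it after short-read polishing could put errors back.

A misassembled repeat matters more, because tet(A) often sits in a transposon, and a wrong join could move the gene or drop several kilobases. Here, though, long reads span every repeat and join, physically linking the gene to its surroundings. A collapsed duplication should also roughly double the local depth, which would stand out at 150-fold, and the coverage is even. An integrated plasmid should give reads running into the chromosome where these close the circle. I see no unresolved structure for Flye to settle.

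Could a second copy be missing? Nanopore libraries can underrepresent small plasmids, but Unicycler starts from the Illumina graph, where a small multicopy plasmid would probably have hundreds of reads over each base. A chromosomal copy would have been sampled about two hundred times across the two platforms. A rare transposition in a few cells could escape notice, but it would not change how I describe the isolate. The full-length match also agrees with your PCR.

Your next step should be to fill in the table. For each isolate, enter tet(A) as plasmid-borne, give that plasmid's assembled length rounded to the nearest kilobase, and name Unicycler and NextPolish in the methods. With the results you describe, I am very confident that further assembly or polishing would leave all six entries unchanged.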